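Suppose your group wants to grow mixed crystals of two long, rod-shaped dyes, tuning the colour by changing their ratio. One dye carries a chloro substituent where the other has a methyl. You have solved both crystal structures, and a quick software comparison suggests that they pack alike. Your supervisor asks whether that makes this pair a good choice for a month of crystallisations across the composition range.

Confirm that the whole packing matches before you commit that month. Run XPac on the common core and check that its 3-D construct, the shared repeating arrangement, includes every molecule. Alternate molecules alone can earn the 3-D label. Then, allowing molecular differences, overlay 20 to 30 molecules in Mercury, and require a complete match extending beyond one double layer. With rods, the default 15 can all sit inside a double layer that stacks differently in each crystal. If either check fails, you cannot use identical packing as your reason for expecting these dyes to mix.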